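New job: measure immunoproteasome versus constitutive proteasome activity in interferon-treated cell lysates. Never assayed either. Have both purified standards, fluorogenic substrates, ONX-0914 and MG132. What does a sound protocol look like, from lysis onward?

Use subunit-selective substrates on native lysates, with your purified standards establishing how selective the readouts really are.

1. Harvest untreated and treated cells together, typically after 48 to 72 hours of interferon gamma, and wash with cold PBS.
2. Lyse on ice in 50 mM Tris pH 7.5, 5 mM MgCl2, 250 mM sucrose, 1 mM DTT, 2 mM ATP and 0.025% digitonin. Omit protease inhibitors. Spin at 16,000 g for 15 minutes, measure protein by Bradford, and use fresh or freeze single-use aliquots.
3. Load 5 to 10 µg per 100 µL in black plates, in triplicate, using the same buffer without sucrose or digitonin.
4. Preincubate for 30 minutes at 37 °C with matched DMSO, ONX-0914 or 20 µM MG132. Titrate ONX-0914 against both standards first to find a dose that blocks β5i but spares β5c, probably around 50 to 200 nM.
5. Add substrates to separate wells at about 25 to 50 µM: Ac-ANW-AMC for β5i, Ac-WLA-AMC for β5c and Ac-PAL-AMC for β1i. Suc-LLVY-AMC reports both β5 types.
6. Read for an hour at 37 °C, with excitation near 360 nm and emission near 460 nm. Include substrate blanks, both standards and a free AMC curve.
7. Take the linear slopes, subtract the MG132-resistant rate and report pmol AMC per minute per mg.

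Compare each substrate across treatments, because raw rates on different substrates aren't molar ratios. If you only have LLVY, the ONX-sensitive fraction approximates the β5i contribution.

Purified 20S standards may need PA28 or about 0.02% SDS for activation, but keep SDS out of the lysates. MG132 also inhibits calpains and cathepsins, so check the background with epoxomicin if possible. Finally, blot for β5i and β5c to confirm that the interferon worked.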